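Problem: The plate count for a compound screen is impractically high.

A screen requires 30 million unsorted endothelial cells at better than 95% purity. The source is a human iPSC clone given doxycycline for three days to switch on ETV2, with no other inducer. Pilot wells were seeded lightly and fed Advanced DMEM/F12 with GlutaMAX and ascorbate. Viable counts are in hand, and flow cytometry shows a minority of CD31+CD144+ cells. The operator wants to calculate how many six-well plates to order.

The double-positive fraction after ETV2-only induction depends heavily on the medium, so these pilots are a poor basis for scaling. Expect about a third in Advanced DMEM/F12, against over 95% in dense cultures fed plain DMEM/F12. Extra plates will not improve purity.

Remedy: Repeat the pilot without insulin, which lowers purity and is present in Advanced DMEM/F12, ITS and standard B-27. Plate 2 million cells per well on Matrigel in mTeSR with 10 µM Y-27632. Confirm near confluence a day later, rinse, and give plain DMEM/F12 with 1 µg/mL doxycycline, fresh daily, for 72 hours. Harvest with Accutase, count and stain.

Then calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Wells needed equal 30 million ÷ (yield × cells seeded per well). Expect a yield below one.

To save plates, expand afterwards for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and measure that yield separately. Few lines have been characterized, so confirm yours over three independent runs before ordering.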